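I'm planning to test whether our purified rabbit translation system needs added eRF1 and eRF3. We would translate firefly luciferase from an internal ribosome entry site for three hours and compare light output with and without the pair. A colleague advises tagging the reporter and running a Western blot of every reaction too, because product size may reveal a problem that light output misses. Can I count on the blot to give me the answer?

It is worth running, but it cannot settle every outcome. In purified human reactions lasting hours, a blot reveals slower, RNase-resistant product when release factors are omitted, while luciferase activity dips only slightly. Labs' results differ, so establish what your rabbit mixture does.

1. Put the tag at the N-terminus. Find the next in-frame stop and the transcript end, allow 0.11 kDa per extra codon, and pick a gel that resolves the difference. Short extensions are hard to see on a protein as large as firefly luciferase.
2. Prepare a complete reaction, one lacking both release factors, and one lacking eEF2 as your baseline for no synthesis.
3. Measure light and blot from the same tubes. Examine entire lanes, scaling up if bands are faint.
4. Compare RNase A-treated and untreated aliquots on a neutral-pH gel. A shift that vanishes is peptidyl-tRNA, and one that survives points to a longer polypeptide.

If the light drops steeply, rely on luminescence. If it holds up and bands shift, use the shift as your measure. If both look normal, assay peptide release directly and blot your components for stray release factors.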